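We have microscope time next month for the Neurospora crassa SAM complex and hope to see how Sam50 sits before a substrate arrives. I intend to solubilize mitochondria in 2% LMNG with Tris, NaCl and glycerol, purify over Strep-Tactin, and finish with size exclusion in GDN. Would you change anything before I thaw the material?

Yes, put 200 mM arginine in your solubilization, wash and elution buffers, each adjusted to pH 8.0. It can be absent from the final column. Your present recipe can let SAM pair artificially with its gates open, obscuring the state you want, and removing those pairs costs sample. Timing matters most, so have arginine there before the LMNG, as late addition may not undo pairing. Carry along a small arginine-free control and compare the concentrated products by blue-native PAGE. Expect more single complexes, with some remaining dimers to exclude during classification.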